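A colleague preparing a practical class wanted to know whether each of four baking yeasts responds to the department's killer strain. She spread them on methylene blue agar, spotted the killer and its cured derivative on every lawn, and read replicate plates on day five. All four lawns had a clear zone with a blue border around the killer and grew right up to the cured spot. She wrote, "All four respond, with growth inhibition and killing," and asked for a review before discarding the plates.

Check first whether any strain is being called unresponsive, because that is the conclusion a day-five reading cannot support. A lawn with no clearing, no blue cells and normal viability may still develop a late white halo enriched in elongated cells. Before such a lawn is called negative, it needs more time, a look under the microscope and a comparison with cells beside the cured spot.

She has no such lawn. Every strain already shows a response, and nothing that appeared later could undo that observation. The clear zones show inhibition, and the blue borders show death. Normal growth beside the cured derivative ties both effects to the killer trait and argues against simple competition for nutrients.

Her conclusion therefore stands. She should measure the zones, photograph each plate with both spots in view, and record the medium, pH, temperature and reading day. Her entry makes no claim about cell shape, and adding "morphology not assessed" will keep that plain. She can then discard the plates and use all four strains in class.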